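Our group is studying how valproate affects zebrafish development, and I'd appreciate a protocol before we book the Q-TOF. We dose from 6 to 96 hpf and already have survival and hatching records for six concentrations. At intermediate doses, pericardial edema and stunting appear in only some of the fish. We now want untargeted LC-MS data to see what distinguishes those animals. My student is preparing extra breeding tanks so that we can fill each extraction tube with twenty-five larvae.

Hold off on the extra tanks. Twenty-five larvae in a tube would erase the contrast you are after, since stunted or edematous fish can differ metabolically from equally dosed neighbors. You may not need the biomass either, as a sensitive Q-TOF can find as many reliable features in one larva as in ten.

**Confirm this locally.** Reports from other labs are mixed. Process tubes containing one, two and ten larvae, and examine both the number and identity of features surviving the filters below. Adopt single larvae unless the loss is clear.

**Set up the exposure.** From your records, take about three concentrations with 1–20% mortality. Consult the hatching data too, because most fish can remain unhatched even when few die. Plate about 16 embryos per concentration, one per well, with clutch-matched vehicle controls.

**Preserve each animal's identity.** This matters most. Score survivors, freeze them individually and carry forward 8–12 per condition, affected and unaffected alike.

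**Extract and inject.** After freeze-drying, bead-mill each fish in 500 µL of 80% isopropanol and clear by centrifugation. Acquire both polarities, starting at 4 µL for HILIC and 20 µL for reversed-phase.

**Monitor quality.** Pool unused controls and dilute to one larva equivalent. Each batch gets blanks, roughly five aliquots of this reference and a 50–200% dilution series.

**Filter and normalize.** Require a reference-to-blank median ratio of at least 2.5, a positive dilution slope with R² exceeding 0.64, reference RSD under 60%, and presence in at least 80% of dilution and biological samples. This can remove more than 90% of raw features. Divide by the batch reference median, followed by the clutch's control median.

**Read the outcome.** Annotate PCA scores with edema and stunting, and search beyond the first components for dose effects. Count features going up and down at each dose. Where severe delay coincides with fewer going up and still more going down, suspect general toxicity and work from a lower dose. Report the links to morphology as associations, because they cannot show which came first.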